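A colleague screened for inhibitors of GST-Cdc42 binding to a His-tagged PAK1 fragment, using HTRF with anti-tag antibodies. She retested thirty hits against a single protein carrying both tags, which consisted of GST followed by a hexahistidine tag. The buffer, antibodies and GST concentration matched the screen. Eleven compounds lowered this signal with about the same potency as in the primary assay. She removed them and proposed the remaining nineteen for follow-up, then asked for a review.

Her decision is sound. Rejecting hits on a counter-screen becomes risky when the control protein includes one of the binding partners or a close relative. Had she used dual-tagged Cdc42, a true Cdc42 ligand might have lowered its signal, and those hits would have needed a matched tag-only control before any verdict.

Her construct is already that control. It contains nothing from Cdc42 or PAK1, so binding to either cannot account for the loss of signal. Inhibition at comparable concentrations under matched conditions points to the tags, antibodies or optical readout. The eleven compounds can be dropped without another counter-screen.

She should proceed with the nineteen as proposed. After the routine check of the 620 nm donor channel, she can measure binding to GST-free Cdc42 by thermophoresis or SPR, remembering that a clean control does not reveal which partner a compound binds. Co-immunoprecipitation of the native complex, normalised to recovered bait, and a cellular assay of Cdc42 signalling would complete the work.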